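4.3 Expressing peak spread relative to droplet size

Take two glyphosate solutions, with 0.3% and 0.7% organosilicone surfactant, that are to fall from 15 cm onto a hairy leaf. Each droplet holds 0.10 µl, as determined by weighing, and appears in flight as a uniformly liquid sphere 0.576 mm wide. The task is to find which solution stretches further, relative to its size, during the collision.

Calculate the usual maximum spreading factor by dividing the greatest diameter on the leaf by the diameter in flight.

This measure is distorted when trapped air enlarges the falling droplet, as happens in some pipetted glyphosate droplets rich in organosilicone. These spheres contain only liquid, and their width is exactly what their volume V predicts, since (6V/π)^(1/3) gives 0.576 mm for 0.10 mm³. The denominator is therefore sound. Average the factor over replicate droplets, and report the solution with the higher value as stretching further.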